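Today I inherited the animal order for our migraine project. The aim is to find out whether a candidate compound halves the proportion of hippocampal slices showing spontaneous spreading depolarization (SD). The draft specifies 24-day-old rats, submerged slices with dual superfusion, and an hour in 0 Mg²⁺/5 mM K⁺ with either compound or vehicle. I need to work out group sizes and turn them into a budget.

Each data point comes from a slice that bursts and then develops seizure-like events, SD, both or neither, and the odds depend mainly on species and chamber. Submerged rat slices seize about 75% of the time but rarely if ever produce SD, despite youth or dual superfusion. Our vehicle group would leave the compound nothing to halve, and a larger order would not rescue that.

I will therefore budget for mice and keep dual superfusion, expecting SD in about 80% of controls. With flow above only, I could expect just 20%.

For 80% power at a two-sided 5% level, slices per group are approximately 7.85 × [p₁(1 − p₁) + p₂(1 − p₂)]/(p₁ − p₂)². With p₁ = 0.8 and p₂ = 0.4, that makes 20. I will treat this as a floor, allow extra for clustering within animals, and divide by usable slices per mouse.

The baseline is thinly documented, so hour-long CA3 pilot recordings come before the full order. If rats are mandatory, I will cost a true interface chamber and measure its baseline first.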